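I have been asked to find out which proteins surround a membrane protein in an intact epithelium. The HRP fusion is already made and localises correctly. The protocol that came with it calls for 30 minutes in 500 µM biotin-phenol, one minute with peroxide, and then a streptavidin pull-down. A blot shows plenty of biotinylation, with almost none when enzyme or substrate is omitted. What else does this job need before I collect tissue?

I need to see where the biotin lands. At this dose, the strongest labelling can be on extracellular matrix micrometres from the bait. My controls would miss that, since distant labelling also needs enzyme and substrate.

I will co-stain bait and biotin through the full tissue depth at 500, 50, 40, 20 and 10 µM, holding the timing constant. Quenching at 15 seconds is another option. Collection can start once the two peaks coincide and the signal is reliably detectable. Any new compartment or preparation gets its own titration.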